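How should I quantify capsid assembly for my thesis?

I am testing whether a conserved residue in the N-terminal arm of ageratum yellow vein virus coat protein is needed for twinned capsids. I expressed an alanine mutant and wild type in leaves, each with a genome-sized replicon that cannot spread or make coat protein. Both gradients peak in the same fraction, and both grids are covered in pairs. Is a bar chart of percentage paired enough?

No, because that chart could make a completely defective mutant look normal. With genome-sized DNA, shells that cannot fuse can still sit together as doubles and band where wild type does.

Hide the sample names and inspect where each pair meets. A geminate has a straight boundary running right across it, while a double shows two rounded shells without that boundary. Plot geminates as a fraction of all classified particles, and also as a fraction of pairs. Call the substitution tolerated only if true geminates occur at about the wild-type frequency.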